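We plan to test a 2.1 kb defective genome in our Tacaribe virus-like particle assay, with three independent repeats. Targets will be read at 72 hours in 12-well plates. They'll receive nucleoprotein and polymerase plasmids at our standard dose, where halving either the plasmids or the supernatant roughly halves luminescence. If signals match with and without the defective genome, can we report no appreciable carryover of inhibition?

A negative result from a boosted readout makes me ask whether the output is still free to move. Variants of the protein APC, for example, look alike when the reaction they stimulate already runs well without them. Likewise, overexpressed helpers can hide interference in Tacaribe targets, probably by ending competition for replication machinery.

That requires machinery to spare, or a signal that has stopped following input. At your dose, luminescence tracks both helper supply and supernatant volume, so losing either machinery or delivered minigenome would register.

Go ahead as planned. Divide the signal with the defective genome by its control in each repeat. If the ratios cluster tightly around one, report no appreciable carryover for this construct under these conditions, and give the confidence interval.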